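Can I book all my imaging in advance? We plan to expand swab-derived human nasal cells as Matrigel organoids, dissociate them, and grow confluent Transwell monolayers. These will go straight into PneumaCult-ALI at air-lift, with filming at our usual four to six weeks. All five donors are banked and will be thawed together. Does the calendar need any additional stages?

Best answer. Staggered donor arrivals would be the usual headache, but thawing together removes that. What catches my eye is the immediate move into differentiation medium, since such a move can disappoint when cells aren't yet arranged to accommodate what they will build.

Nasal organoids left in Matrigel can stay solid and show few beating cilia, probably because these face inward and lack space. Four days without growth factors can open a lumen beforehand, although labs report mixed results, and anyone differentiating intact spheres should check their own.

That problem requires an enclosed ciliary surface. Your spheres will be dissociated, and the monolayer's upper face is open to the air, so there is no lumen to enlarge. Keep your calendar: reach confluence, air-lift directly into complete PneumaCult-ALI, and confirm beating as usual when you film.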